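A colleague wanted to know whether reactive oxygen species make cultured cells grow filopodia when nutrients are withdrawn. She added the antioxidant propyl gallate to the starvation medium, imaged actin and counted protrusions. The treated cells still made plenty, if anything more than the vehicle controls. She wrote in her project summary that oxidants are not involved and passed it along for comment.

That conclusion is premature. Propyl gallate probably mimics superoxide dismutase here, turning superoxide outside the cells into H₂O₂, which enters and signals. The antioxidant may therefore have supplied more of the stimulus. She should starve cells with and without 60 µg/mL catalase, which destroys H₂O₂. She should also give fed cells a nontoxic H₂O₂ dose (0.2 mM for two hours in U2OS) and combine catalase with propyl gallate during starvation. If catalase suppresses induction and peroxide reproduces it, extracellular H₂O₂ is implicated. Losing the extra filopodia with catalase strengthens that reading.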